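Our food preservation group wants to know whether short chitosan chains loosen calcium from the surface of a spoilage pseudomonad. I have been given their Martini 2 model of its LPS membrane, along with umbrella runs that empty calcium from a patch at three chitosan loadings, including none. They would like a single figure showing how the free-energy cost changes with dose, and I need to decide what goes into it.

Overlaying the curves is tempting, but Martini 2 LPS headgroups and their water can freeze on losing calcium, even with nothing bound. Colistin moves that transition to milder depletion. I don't know whether chitosan does, or whether this LPS is susceptible, since the evidence is narrow. If so, my dose trend could be inverted while looking perfectly converged.

My first job is to see what moves. I'll cut an equally long final segment from each window and average calcium, core sugar and headgroup water positions into separate top-down density maps. A haze means motion, while pinpoints, above all in water, suggest freezing. Those segments also give me each lipid A phosphate's root mean square fluctuation about its mean position. I'll average these, plot them against calcium density, and look for a drop relative to an unbiased, chitosan-free membrane.

The figure will grey out ranges showing both signs, and I'll discuss dose only where every loading is mobile. Without such a range, the question stays open. Any trend also needs an atomistic check with and without chitosan.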